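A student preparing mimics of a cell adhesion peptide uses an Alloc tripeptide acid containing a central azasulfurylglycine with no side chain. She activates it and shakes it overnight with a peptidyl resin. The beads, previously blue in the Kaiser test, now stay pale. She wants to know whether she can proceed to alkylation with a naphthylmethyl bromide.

**What would recording "coupling complete" get wrong?**

It would count shortened chains as product. This fragment can donate just its N-terminal residue, sometimes to most chains, which also consumes the amine.

**How should she repeat the synthesis?**

She should install Fmoc on the sulfonyl-bound hydrazide nitrogen at the tert-butyl ester stage, retaining Alloc. She then frees the acid, couples with DIC/HOBt, caps, removes Fmoc with piperidine and alkylates.

**How can she tell what formed?**

Evidence for the proportions is narrow, so she needs LC-MS. Deletion subtracts 94 Da plus the fragment's C-terminal residue mass.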